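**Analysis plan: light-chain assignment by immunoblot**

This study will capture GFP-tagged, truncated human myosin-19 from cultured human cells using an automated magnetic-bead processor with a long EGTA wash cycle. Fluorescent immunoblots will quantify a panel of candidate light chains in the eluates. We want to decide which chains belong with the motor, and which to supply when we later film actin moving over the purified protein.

Each band arises from protein that was captured and then survived the wash cycle, so its intensity cannot tell us whether the motor needs that protein. For this myosin fragment, heavy washing in EGTA leaves RLC12B enriched and calmodulin unenriched. Nevertheless, the purified motor runs at only about a third of full speed in EGTA unless calmodulin is added. Reading the eluate by antibody does not make it a test of function.

The processor will therefore run four sample types: the motor fragment and an IQ-free control, each in 1 mM EGTA and in 1 mM calcium. We will normalize bands to captured bait and compare motor with control within each buffer. A chain enriched in either buffer will remain a candidate, and a background-level calmodulin band in EGTA will not exclude calmodulin.

For filming, we will use motor coexpressed with both chains and purified with added calmodulin. Because either calcium or surplus RLC12B slows the calmodulin-supplemented motor, all reported speeds will come from EGTA chambers containing 4 µM added calmodulin and no RLC12B supplement.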